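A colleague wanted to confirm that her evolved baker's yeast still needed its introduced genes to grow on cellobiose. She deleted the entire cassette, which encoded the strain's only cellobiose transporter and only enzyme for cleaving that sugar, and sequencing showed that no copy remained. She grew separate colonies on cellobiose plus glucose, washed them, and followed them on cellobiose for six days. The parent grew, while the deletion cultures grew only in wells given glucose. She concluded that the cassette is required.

Her conclusion is sound, and so is the procedure. A starter that contains the test substrate deserves attention when the edited strain is one common mutation away from regaining its phenotype. That can happen after restoring a feedback-sensitive enzyme, for example, because many substitutions can loosen the inhibition again. Cells carrying them can then multiply in the starter and make the edited strain appear to grow unaided.

Here both uptake and cleavage were removed outright. There is no restored gene waiting to mutate back, and no readily available single change would replace both functions. The cellobiose in her starters therefore had no realistic class of suppressors to enrich. That problem would also show itself as unexpected growth, and her cultures stayed flat.

The controls cover the remaining questions. Parental growth shows that the cellobiose medium works, and growth with glucose shows that the deletion cells survived washing. She should plot the individual curves with both controls and report that the cassette is required under these conditions. She can keep her starter recipe, since screening alternatives would add nothing to this answer.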